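Radioactive pyrophosphate finds its way into ATP only when an amino-acid-activating enzyme runs backwards. A popular assay depends on that transfer, and some working enzymes register nothing, probably because they scarcely reverse. Trapping the product of the forward reaction can reveal their activity.

Immunologists have a similar difficulty when checking whether tumour-reactive T cells also recognise healthy cells. The messenger TNFα may stay near background while a marker of granule release shows clear recognition, probably because release takes less stimulation. Each misleading test asks for the activity plus something else, and so undercounts it.

The same question arises in saturation-transfer difference (STD) NMR, which identifies the parts of a molecule that touch a protein by the dimming of their signals.

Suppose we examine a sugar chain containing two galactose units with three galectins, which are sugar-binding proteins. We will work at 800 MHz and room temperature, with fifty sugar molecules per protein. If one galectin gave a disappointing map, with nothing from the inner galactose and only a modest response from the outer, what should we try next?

Like the silent enzyme, the inner galactose may be doing its job and failing the test's other condition: a peak must be visible before it can dim. Binding can smear a peak into the baseline, probably because the sugar shuttles between free and bound states with different frequencies. Scaling the survivors to 100% then wrongly hands the leading role to the outer unit.

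Here the second readout needs no new reagent. Record the sugar alone at the same field and temperature, in the same buffer, and lay it over each protein's unsaturated, or off-resonance, spectrum. Peaks that broaden severely and selectively only with protein mark probable involvement. Abandon percentages for that galectin and read both kinds of evidence together. If the inner galactose broadens and the outer gives clear STD, report that both probably take part.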